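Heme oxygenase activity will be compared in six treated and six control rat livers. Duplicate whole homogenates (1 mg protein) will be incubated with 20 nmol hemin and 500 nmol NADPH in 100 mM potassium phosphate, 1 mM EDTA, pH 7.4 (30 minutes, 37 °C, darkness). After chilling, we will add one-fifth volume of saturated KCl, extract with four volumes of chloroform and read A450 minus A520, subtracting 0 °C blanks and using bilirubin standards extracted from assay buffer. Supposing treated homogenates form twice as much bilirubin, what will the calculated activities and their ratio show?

At face value, the standards will give true activities and a treated-to-control ratio of two. However, the standards contain no protein, whereas the samples contain roughly a nanomole of bilirubin or less in a milligram of liver protein that binds it. Salt and chloroform should release much of this, but pigment can remain in the interfacial precipitate, and the blanks cannot correct that loss. Equal fractional losses would cancel in the ratio, while saturable binding would inflate it. We will therefore extract standards from each group's homogenate across the expected range. Against buffer standards, both activities will probably read low, with a ratio near two provided recovery is constant.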